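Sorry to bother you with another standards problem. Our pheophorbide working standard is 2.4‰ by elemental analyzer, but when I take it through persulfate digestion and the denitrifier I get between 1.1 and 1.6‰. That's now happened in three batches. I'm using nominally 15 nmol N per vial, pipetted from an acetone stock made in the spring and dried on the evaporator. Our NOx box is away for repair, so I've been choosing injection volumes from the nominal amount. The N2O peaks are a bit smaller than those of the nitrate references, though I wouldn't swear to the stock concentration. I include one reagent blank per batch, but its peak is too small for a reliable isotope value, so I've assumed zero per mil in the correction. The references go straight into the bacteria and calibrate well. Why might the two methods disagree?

My best bet is the digestion blank. Your references skip digestion, so they can't reveal it, and zero per mil is only a guess. For example, 1.5 nmol of blank at −10‰ alongside 15 nmol of sample would leave your corrected result 1‰ low. A reagent blank also misses nitrogen from the acetone and evaporator.

Incomplete oxidation comes next, since it can favor light nitrogen and would explain the smaller peaks. The third possibility is the old stock. A concentration error won't shift δ15N by itself, but a weak stock magnifies the blank, and contamination since spring could change its value.

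To separate these, make a fresh, weighed stock from the solid used for the EA measurement. Digest duplicates at 7.5, 15, 30 and 60 nmol N with a fixed reagent volume, alongside the old stock at 15 nmol and several blanks of evaporated acetone. Take two nitrate references, such as IAEA-N3 and USGS34, through the digestion at 15 nmol too. You can get recoveries without the NOx box by calibrating N2O peak area against your undigested references and allowing for the fraction injected.

Plot δ15N, before blank correction, against the reciprocal of measured N per vial. A straight line with an intercept near 2.4‰ points to the blank, especially if the digested references shift too. In that case, recrystallize the persulfate, use more sample, and measure the blank's δ15N by pooling enough blanks for a proper peak, keeping within your usual injection volume limits. If only the old stock reads low, replace it.

If the fresh stock gives low recovery and stays light at high loadings, work on the oxidation. Check that digests finish alkaline, and dry the pigment as a thin film free of acetone. See whether recovery improves with 0.05 M persulfate in 0.5 M NaOH, since a large excess of base seems to help porphyrin oxidation and may help here too. Should a small, steady offset remain, correct against pigment standards digested at the same loading as your samples.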